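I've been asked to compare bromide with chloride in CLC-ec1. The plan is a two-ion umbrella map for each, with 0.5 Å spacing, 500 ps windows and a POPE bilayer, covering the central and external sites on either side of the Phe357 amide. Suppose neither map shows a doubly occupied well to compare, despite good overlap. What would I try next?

I'd be steering the ions while leaving the groups that bind them to equilibrate unaided. Anything that alters binding but switches only occasionally will be weighted by accident in each window, and position histograms won't show it.

That amide is coupled to its own side chain's χ1. For chloride, time spent near −70° works against double occupancy, so I could end up blaming the ion parameters for a sampling failure. For bromide I can only suspect the same.

So Phe357 can wipe out a well without its ring contacting either ion. I'll plot torsions by window for all the lining residues, looking for rare flips. Then I'll repeat each halide's map with χ1 held near −160°, and again near −70°, just stiffly enough to stop flips, with a separate WHAM for each. Finally I'll scan χ1 every 10° at each fixed occupancy, starting from both rotamers, to learn which map each loading state favours.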